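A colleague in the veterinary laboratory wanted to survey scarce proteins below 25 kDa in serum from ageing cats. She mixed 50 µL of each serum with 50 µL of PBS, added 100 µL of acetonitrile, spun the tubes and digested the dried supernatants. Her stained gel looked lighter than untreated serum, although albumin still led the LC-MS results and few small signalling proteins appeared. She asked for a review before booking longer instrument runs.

The preparation should change before the run length does, and the most important change is to replace PBS with pure water.

Her mixture contained 50% acetonitrile. Abundant serum proteins precipitate over roughly 50–60%, so she stopped while a good deal of albumin could still be dissolved. Simply adding solvent is unlikely to rescue it, because salt lowers the percentage at which small proteins precipitate. In PBS, her targets may be in the pellet by the time albumin has cleared. Ammonium bicarbonate should be treated as suspect too. Urea is also best omitted, since it may keep albumin soluble and acetonitrile already causes partial unfolding.

She should prepare the samples as follows.

1. Dilute 50 µL of serum with 50 µL of pure water.
2. Mix in 150 µL of acetonitrile to reach 60%.
3. Sonicate in a 20 °C bath for 10 minutes.
4. Centrifuge for 10 minutes at 12,000 × g.
5. Transfer the supernatant and dry it under vacuum for digestion.

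Support for the salt effect is qualitative, and she cannot assume that feline proteins behave like human ones. Using pooled cat serum at this dilution, she should test 45–70% in five-point steps. The solvent volume for a fraction f is the aqueous volume × f/(1 − f). Both supernatant and pellet need a stained gel and immunoblots for representative targets, because a lighter lane says nothing about what was lost. She should take the lowest percentage that clears albumin and retains the targets, trying more water if none does.

For any protein she goes on to quantify, she should compare an intact spike added to serum with the same spike added to the finished supernatant. That ratio gives recovery, which peptide standards added later cannot reveal. Each target needs its own validation, and large proteins will require a different preparation.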